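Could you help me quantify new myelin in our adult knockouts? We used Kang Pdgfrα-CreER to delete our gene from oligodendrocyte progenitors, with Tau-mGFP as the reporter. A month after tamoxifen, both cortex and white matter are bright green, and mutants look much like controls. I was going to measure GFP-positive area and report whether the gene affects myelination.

Reporting that area as new myelin could give you a false negative. This pairing can produce widespread, apparently nonspecific GFP, which fewer tamoxifen doses are unlikely to cure. Retrace using Rivers Pdgfrα-CreERT2, expecting a subset of progenitors and their descendants to be labeled. Experience with the problem is limited, so first verify resolvable cells at days 7 and 30 alongside vehicle-treated and Cre-negative animals. Rivers misses roughly half the progenitors, so also compare EdU-positive, CC1-positive cell densities in EdU-fed Kang mice bred without Tau-mGFP.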